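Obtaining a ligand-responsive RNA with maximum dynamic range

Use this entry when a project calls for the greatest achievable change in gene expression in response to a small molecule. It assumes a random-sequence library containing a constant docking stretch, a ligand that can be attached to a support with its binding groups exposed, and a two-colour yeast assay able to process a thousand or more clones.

1. Select on a ligand column in parallel with Capture-SELEX, and commit to searching the late column pools. Capture alone improves the typical clone, yet it rejects RNAs whose docking stretch pairs internally, and the top regulator can be one of these.
2. Allow roughly seven capture rounds (100 µM ligand) and ten column rounds (500 µM). Store all pools separately, because later rounds can lose good switches.
3. Move middle and late pools into the reporter's 5′ UTR and keep expressing cells, as some inserts block translation outright.
4. For about 100 clones per pool, calculate reporter over control fluorescence, then divide the ligand-free value by the ligand-treated value. Individual measurements reveal what averages hide.
5. After capture stops yielding new hits, assign all spare capacity to late column pools, including those with no overall response. Binders seldom switch, so budget 3/f clones for 95% detection at frequency f.
6. Verify outliers in fresh transformants and adjust their closing stems, which can widen the range.
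7. Check whether column hits hybridise to the capture oligonucleotide. The supporting evidence is narrow, and this shows whether capture would have missed yours.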